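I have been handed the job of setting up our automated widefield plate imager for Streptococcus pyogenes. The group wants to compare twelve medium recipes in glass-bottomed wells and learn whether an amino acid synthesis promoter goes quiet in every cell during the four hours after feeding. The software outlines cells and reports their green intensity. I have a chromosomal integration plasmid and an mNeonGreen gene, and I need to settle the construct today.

Before anything else, I must pick a degradation tag that leaves individual cells visible. My reflex is ssrA-ASV, but in S. pyogenes that makes single-copy mNeonGreen all but disappear under widefield illumination. ASV might serve in a bulk plate reader, but this instrument is a microscope.

Leaving the protein untagged won't work either, as most of it would survive my window. So I'll use the organism's own tag with the LDD ending. I think of LDD as the stable control, but here it stays reasonably bright and roughly halves in three hours without translation. That suits hourly images, though not differences of minutes.

Support for this is narrow, so I need pilot wells. I'll compare LDD with promoterless and untagged strains integrated at the same site, using an RPMI-based defined medium. After checking susceptibility, I'll add 100 µg/mL spectinomycin or water to growing cells and calculate k = −ln(F(t)/F(0))/t from background-corrected intensities. I'll also run blocked wells for each recipe, and track growth, before interpreting any cell that stays bright.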